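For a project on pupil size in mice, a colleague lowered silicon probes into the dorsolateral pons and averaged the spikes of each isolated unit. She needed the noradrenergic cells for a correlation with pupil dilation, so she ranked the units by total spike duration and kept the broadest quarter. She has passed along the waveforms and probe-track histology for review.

The broadest quarter may include ordinary spikes that are simply slow throughout. A better sign of a noradrenergic-type spike, even without a notch, is a trough that lags out of proportion to the first phase. She should filter all units alike, orient peaks upward, and divide onset-to-trough time (D3) by the time from onset to the post-peak zero crossing (D2). Ratios above roughly 1.7 suggest candidates, but that tentative boundary applies to glass electrodes in rats. She must recalibrate on her own histogram, split only at a gap, and check sites against tyrosine hydroxylase staining.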